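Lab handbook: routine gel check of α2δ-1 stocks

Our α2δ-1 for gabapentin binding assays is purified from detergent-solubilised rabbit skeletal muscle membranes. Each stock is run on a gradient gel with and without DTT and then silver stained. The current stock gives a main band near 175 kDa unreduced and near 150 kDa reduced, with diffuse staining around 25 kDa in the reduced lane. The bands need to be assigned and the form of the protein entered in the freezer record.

1. Check the source, because it determines how to read the gel. Soluble, C-terminally truncated α2δ-1 secreted from HEK293 cells can run faster after reduction while remaining mostly one chain. This stock is native protein from muscle membranes, where cleavage into α2 and δ is well established, so the usual reading applies.

2. Label the unreduced 175 kDa band as α2δ-1. Disulphide bonding holds the two chains together in SDS, so they travel as one species.

3. Label the reduced 150 kDa band as α2 and the material near 25 kDa as δ. DTT breaks the link between them. Expect δ to look weaker and more diffuse, since it is small and glycosylated.

4. Record all sizes as apparent values, because glycans affect migration relative to the markers.

5. Enter the stock as native α2δ-1 with the expected processed pattern, and proceed to the binding assays. The gel agrees with the known form of this material, so a routine check needs no further blotting or mass measurement.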